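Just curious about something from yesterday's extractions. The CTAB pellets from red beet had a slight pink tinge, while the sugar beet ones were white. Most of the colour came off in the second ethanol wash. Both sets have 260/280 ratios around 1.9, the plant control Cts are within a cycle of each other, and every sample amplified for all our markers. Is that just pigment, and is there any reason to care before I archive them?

Yes, it's almost certainly just pigment, and there's no reason to hold up archiving. Red beet is full of betalains, the water-soluble pigments that sugar beet largely lacks. A little often comes down with the DNA and then washes out in 70% ethanol, just as you saw.

The thing that would matter is PCR inhibition, and you have good evidence against it. The plant control Cts agree within a cycle and every marker amplified. The red betalains absorb most strongly at around 535 nm, so a faint trace is unlikely to affect your 260/280 readings much either. I wouldn't reprecipitate or column-purify them, as you would lose DNA for no real gain.

You can archive both sets in the same way:

- Store them in TE or low-EDTA TE in well-sealed tubes, at −20 °C for routine use or −80 °C for the long term.
- Keep a small working aliquot separately so that the stock isn't repeatedly thawed.
- Record the tinge alongside the current Cts, which gives you a baseline and saves the next person wondering about the colour.

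Any remaining pink may fade or turn yellowish in storage, which is just the pigment breaking down and doesn't mean the DNA has deteriorated.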